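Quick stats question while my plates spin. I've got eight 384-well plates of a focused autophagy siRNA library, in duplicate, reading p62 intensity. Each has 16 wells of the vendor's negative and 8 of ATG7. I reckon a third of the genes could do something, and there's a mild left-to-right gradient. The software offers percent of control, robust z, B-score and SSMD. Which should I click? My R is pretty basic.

Click percent of control, using each plate's own negative wells. B-score and ordinary robust z assume most wells are inactive, which is unsafe if a third do something. Use SSMD between ATG7 and the negatives for plate quality.

Percent of control won't fix the gradient. If your negatives span the plate, fit a line to their intensity against column number in Excel, then divide each well by its column's fitted value. If they're all on one side, retest borderline hits in shuffled positions, as duplicates with identical layouts share the bias.

Before ranking, check that the vendor's negative sits near the main cluster of library wells, or mock wells if you have them. If it shifts p62 itself, every score will be off.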